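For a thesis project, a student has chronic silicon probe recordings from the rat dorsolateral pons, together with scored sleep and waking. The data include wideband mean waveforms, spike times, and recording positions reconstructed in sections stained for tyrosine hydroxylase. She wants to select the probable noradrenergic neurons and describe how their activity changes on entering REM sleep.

Question 1: Which waveform feature should guide her selection, and why?

Answer: She should use the lateness of the trough relative to the first phase. The phases of an ordinary spike scale together, so a slow example can pass a width test while keeping ordinary proportions. A noradrenergic-type spike delays its trough out of proportion, which a ratio reveals. Demanding a notch could lose most of these cells.

Question 2: How does she turn that feature into a classification?

Answer: She filters every waveform identically at 0.3–3 kHz, orients the main peak upward, and fixes one definition of onset. D2 runs from onset to the baseline crossing after the peak. D3 runs from onset to the following trough. She calculates D3/D2 and checks her landmarks by confirming that ordinary spikes come out near 1.5.

On a plot of D3 against D2, ordinary units should hug a line, with candidates scattered above it. She then draws a histogram of the ratios. Her starting boundary is about 1.7, which she moves into the gap while blind to sleep-wake firing. If there is no gap, she makes no split. Units above the boundary that lie among stained neurons are putative noradrenergic, and all remaining units form the other group.

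Question 3: How far can she trust the labels?

Answer: The boundary was chosen after the fact from sparse glass-electrode data, so recalibration for her probe matters. She should recalculate ratios across states and firing rates, because faster firing can raise them slightly, and rerun the analysis with borderline units switched. Regular waking discharge near 1 Hz, with an interval coefficient of variation no greater than 0.5, adds support. REM silence cannot serve as a criterion because it is her outcome. Certainty about the transmitter would require a further experiment with juxtacellular labeling.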